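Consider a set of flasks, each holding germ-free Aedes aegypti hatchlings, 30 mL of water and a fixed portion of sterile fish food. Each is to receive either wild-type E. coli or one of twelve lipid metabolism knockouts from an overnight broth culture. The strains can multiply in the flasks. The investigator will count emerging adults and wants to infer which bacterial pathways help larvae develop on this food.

The design follows from what the larvae eat. Their bacteria come from two sources: cells made in broth and cells made in the flask. Only the second kind reflects what a strain can produce from fish food.

Let I be the starting density and G the cumulative production of new cells per mL. For cells of similar size, the broth-made share of biomass is I/(I + G). Suppose, for illustration, that G is 10⁷. With I = 10⁸, the share is about nine tenths. With I = 10³, it is about one ten-thousandth.

If the imported cells supply enough of a limiting nutrient, mutant and wild type will yield equally many adults despite a real metabolic difference. This is the probable, though unproven, reason that heavy inocula can erase a defect. It follows that every strain must be screened with I small, because a concealed mutant never gets selected for retesting.

1. I must still support wild-type development. Evidence on the best value is sparse, so pilot 10³, 10⁴, 10⁶ and 10⁸ CFU/mL with axenic controls and any known defective mutant. Use the lowest reliable dose, by default 10³.
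2. Cell number is conserved on dilution, so added volume = target density × final volume / stock density. Wash the cells, dilute serially in sterile water to 10⁵ CFU/mL, and include 300 µL in the 30 mL. Verify by plating and keep rations identical.
3. The argument requires G to be large, and fails for strains that cannot multiply. Therefore count CFU in water over time and in washed larvae, including fourth instars.
4. Score adults, stalled larvae, pupal deaths and timing. Since adulthood is binary and larvae are grouped, fit a binomial mixed model with experiment and flask random effects.
5. A deficit at normal counts suggests a metabolic role, to be confirmed by complementation. A deficit at low counts is ambiguous and calls for intermediate doses.
6. The argument predicts that raising I may restore development, so test hits for rescue at 10⁸.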